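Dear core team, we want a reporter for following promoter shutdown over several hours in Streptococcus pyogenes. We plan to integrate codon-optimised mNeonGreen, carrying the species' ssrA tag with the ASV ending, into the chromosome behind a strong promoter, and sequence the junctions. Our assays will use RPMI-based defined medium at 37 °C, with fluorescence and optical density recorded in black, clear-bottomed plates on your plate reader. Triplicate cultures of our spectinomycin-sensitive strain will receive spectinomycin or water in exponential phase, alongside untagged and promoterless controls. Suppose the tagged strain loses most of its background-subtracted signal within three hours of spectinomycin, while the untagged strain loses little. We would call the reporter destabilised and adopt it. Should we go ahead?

A fall in fluorescence could reflect degradation, dilution or dimming of protein that is still present. Dilution by residual growth would lower fluorescence per unit of optical density, but not the whole-well signal you describe. Leakage or lysis is also an unlikely explanation, since released mNeonGreen stays in the well and should remain fluorescent.

Dimming deserves thought because S. pyogenes produces lactic acid, and a low enough pH quenches mNeonGreen. However, the untagged strain carries the same chromophore under the same treatment, so acidification, peroxide damage and photobleaching should affect it similarly. Its steady signal argues against all three. Riboflavin and any phenol red in the medium could reduce sensitivity, but your promoterless control accounts for the background.

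Some protein will still be maturing when translation stops, and limited oxygen could prolong that process. Late maturation adds fluorescence, however, so it would hide degradation rather than imitate it. The same is true of incomplete inhibition by spectinomycin. A tag that merely reduced expression or folding would lower the starting signal without explaining its subsequent decline.

Finally, stopping translation may change protease availability, for example by reducing the supply of competing ssrA-tagged proteins. The decay rate under spectinomycin may therefore differ from that in growing cells, and real promoter shutdown will also include a delay while the transcript decays. These points would matter for claiming an exact half-life or shutdown time, but you are only concluding that the tag destabilises the reporter enough to follow changes over hours. Losing most of the signal within three hours implies an apparent half-life of roughly three hours or less, which suits that purpose.

I would go ahead as planned. Given the result you describe, I am fairly confident that the loss reflects tag-dependent degradation, and the risk of adopting a misleading reporter is low.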